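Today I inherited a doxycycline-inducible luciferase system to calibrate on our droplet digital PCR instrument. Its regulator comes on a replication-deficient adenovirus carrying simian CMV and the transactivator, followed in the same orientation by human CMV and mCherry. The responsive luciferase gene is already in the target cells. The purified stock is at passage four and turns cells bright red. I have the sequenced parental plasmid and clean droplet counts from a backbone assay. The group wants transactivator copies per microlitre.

Reporting the backbone count as transactivator copies could overstate the dose many times over. The two CMV promoters can recombine as the virus grows, even at only about 61% identity, leaving one hybrid promoter driving mCherry. Such genomes give positive droplets and red cells, and they can almost take over within three passages. That warning comes from a narrow evidence base, so I must measure the loss here.

I will add an assay inside the transactivator and run both assays on viral DNA and linearised parental plasmid. Then I will calculate:

Retained fraction = (transactivator/backbone in virus) ÷ (transactivator/backbone in plasmid).

Multiplying the backbone concentration by this fraction gives the number they want. The fully intact share may be lower still. I will confirm the structure by digesting both DNAs to release the transactivator and comparing that band with the backbone bands.

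If much is missing, I will recommend rebuilding with human CMV and an unrelated promoter such as EF1α, using different polyadenylation signals, and then testing again.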